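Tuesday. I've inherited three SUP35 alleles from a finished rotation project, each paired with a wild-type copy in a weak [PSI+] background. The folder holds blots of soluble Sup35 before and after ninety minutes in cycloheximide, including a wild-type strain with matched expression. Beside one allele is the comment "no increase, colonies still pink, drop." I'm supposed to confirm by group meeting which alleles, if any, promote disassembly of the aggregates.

Before dropping anything, I need to see what the wild type did. Its aggregates would have gone on capturing monomer with synthesis blocked, and in a weak variant that should deplete the soluble pool. If it did, "no increase" might mean enough release to offset the whole loss.

I'll calculate R = soluble after / soluble before for every culture and compare each allele with wild type. Whether R passes 1 doesn't decide anything.

The folder can't settle the matter, though, because a protein that fails to incorporate would also stay soluble. I'll repeat with at least five log-phase cultures per strain, wild type included, splitting each into cycloheximide with or without 3 mM guanidine hydrochloride. An allele passes only if its R is significantly above wild type's without guanidine, and inhibiting Hsp104 significantly lowers its R, restoring the decline.

Pink colonies don't count against it, since enhanced release needn't cure the prion. Negatives get another try at a higher mutant dose. For positives, I'll claim enhanced resolubilization, without claiming net clearance.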